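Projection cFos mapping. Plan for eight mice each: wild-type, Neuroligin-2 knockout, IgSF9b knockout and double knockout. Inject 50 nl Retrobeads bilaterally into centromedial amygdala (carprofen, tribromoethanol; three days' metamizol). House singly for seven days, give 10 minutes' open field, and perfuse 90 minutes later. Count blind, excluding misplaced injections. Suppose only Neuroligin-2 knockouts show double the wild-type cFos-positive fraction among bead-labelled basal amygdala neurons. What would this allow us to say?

Let's start with what every mouse shares: anaesthesia, an amygdala injection, analgesia and a week alone. These could shift anxiety, but a common shift would not produce a doubling in just one genotype. We would need Neuroligin-2 knockouts to react much more strongly to the procedure, with that reaction also disappearing in the double knockout. That is possible, but 50 nl is a small injection, acute surgical cFos subsides long before day seven, and metamizol ended about four days earlier. We have little reason to make surgery the main explanation.

Next we look at the denominator. Bead uptake varies between injections, but taking a fraction of labelled cells largely cancels that. Placement matters more, because spill could label a different population. To give a twofold effect, however, it would have to differ systematically by genotype, and blind exclusion of misplaced injections makes that unlikely.

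Then we ask what the cFos is being compared with. Every group gets the open field, so we have a fair comparison between genotypes under that condition. We have no measure of the rise from rest, and a knockout could have higher resting cFos, a stronger response, or both. This limits our wording while leaving the difference intact.

So we can say that, after open-field exposure, about twice the proportion of basal amygdala neurons projecting to the centromedial amygdala express cFos in Neuroligin-2 knockouts, consistent with greater recruitment of that pathway. Deleting IgSF9b alone has no evident effect, and deleting it as well prevents the excess, provided the direct comparison of single and double knockouts, with mice as the units, bears that out. We would need home-cage groups to call the excess specifically evoked by the test, and a manipulation of the pathway to say that it causes anxiety or to locate where IgSF9b acts.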